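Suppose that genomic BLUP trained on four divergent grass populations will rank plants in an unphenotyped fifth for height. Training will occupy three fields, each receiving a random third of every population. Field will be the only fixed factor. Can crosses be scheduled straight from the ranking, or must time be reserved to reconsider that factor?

Model answer: Group means are being removed before prediction into a new population. When the groups reflect ancestry, this can spoil even the within-population ranking, probably by discarding evidence about allele effects. Reports are mixed, so a population factor should be checked against an intercept-only model by withholding whole populations, as random folds can hide the loss.

That loss requires the fixed term to absorb genetic differences among populations. Here all fields hold the same mixture, so their means capture environmental differences and leave the population contrasts intact.

No extra time is needed. Fit field as planned, include all five populations in the relationship matrix, and schedule crosses from the predicted genetic values.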